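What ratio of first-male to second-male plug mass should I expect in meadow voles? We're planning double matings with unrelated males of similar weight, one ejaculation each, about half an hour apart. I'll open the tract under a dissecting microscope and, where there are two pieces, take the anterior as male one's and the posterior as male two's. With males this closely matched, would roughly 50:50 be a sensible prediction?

Best answer: Your ratio takes the visible seam to be the place where one supplier stopped and the next began. When a later deposit can fuse with an earlier one, the original junction may vanish and a new division appear elsewhere. Equal pieces can then come from very unequal contributions.

Bank voles give reason to suspect this. Their double matings often leave only second-male material, and when a plug does separate into similar pieces, the anterior can contain both males' protein while the posterior holds just part of the second male's. So you might see 50:50 even though most of the material is his. The evidence is limited, and I can't give you a ratio or a mixing frequency for meadow voles. Labelling one male with dietary carbon-13 lysine and analysing both halves of each piece should show whether they mix, though local shares won't reliably give whole contributions.

Report your ratio only as anterior to posterior mass, alongside the total. For suspected mixtures, regard each male's plug mass as unmeasurable, enter both as missing, and say how often this happened. To compare the males themselves, weigh plugs from separate single matings after at least a week off, or use seminal vesicle mass once you've shown that it predicts single-male plug mass in your voles.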